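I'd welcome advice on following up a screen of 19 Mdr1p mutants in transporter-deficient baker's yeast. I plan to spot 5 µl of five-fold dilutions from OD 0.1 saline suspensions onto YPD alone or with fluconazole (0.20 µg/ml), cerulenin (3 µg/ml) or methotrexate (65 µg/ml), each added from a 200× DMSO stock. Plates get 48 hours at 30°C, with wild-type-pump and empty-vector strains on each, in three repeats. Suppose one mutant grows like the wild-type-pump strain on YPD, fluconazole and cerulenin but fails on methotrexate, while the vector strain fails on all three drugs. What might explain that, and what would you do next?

Your vector strain shows that growth on each drug requires the pump, so the mutant must deliver working Mdr1p to the surface. DMSO is an unlikely culprit: 0.5% is well tolerated, and the mutant grows with that same amount on the fluconazole and cerulenin plates.

The more serious alternative is a generally weaker or less abundant pump that fails first on whichever drug leaves the least margin. Single concentrations can't exclude that, although wild-type growth across the dilution series on two other drugs argues against a large general defect. Selectivity also makes chemical sense, because methotrexate is a larger, negatively charged molecule, whereas the other two are neutral.

The likeliest explanation is therefore a substrate-selective defect, with the residue contributing directly or indirectly to methotrexate recognition or passage. I would next measure MICs for all three drugs alongside both controls, and compare pump abundance and surface localization. Near-normal fluconazole and cerulenin MICs with a methotrexate MIC near the vector's would confirm selectivity, whereas reductions in all three would indicate a weaker pump. Then measure labelled methotrexate and fluconazole accumulation, expecting the mutant to retain extra methotrexate while still keeping fluconazole low.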